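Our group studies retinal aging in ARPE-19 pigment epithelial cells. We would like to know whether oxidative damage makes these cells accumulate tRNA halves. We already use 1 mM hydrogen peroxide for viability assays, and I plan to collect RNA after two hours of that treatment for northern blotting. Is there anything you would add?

I would add menadione as the principal treatment, because a blank peroxide lane could persuade you that oxidation has no effect. Abundant halves require both RNase release from the inhibitor RNH1 and oxidative inhibition of the ligase RTCB. In U2OS cells, peroxide supplies only the inhibition, arsenite only the release, and menadione both. Arsenite is also a misleading fallback, since N-acetylcysteine (NAC) leaves its cleavage intact while abolishing menadione's.

Begin with the U2OS condition, 100 µM menadione for 2 hours. Run vehicle, 5 mM NAC and menadione plus NAC beside it. Back up any rescue with a non-thiol antioxidant, because NAC may simply react with the drug.

Reports are inconsistent across labs and your retinal cells may differ, so titrate dose and time. Follow the 5′ halves of tRNA-Gly-GCC and initiator tRNA-Met together with precursor tRNA-Tyr fragments, which mark stalled ligation. Precursor fragments alone suggest that the RNases are still restrained. Weak halves alone suggest that RTCB still works. Choose a condition that gives both, with halves that antioxidants prevent.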